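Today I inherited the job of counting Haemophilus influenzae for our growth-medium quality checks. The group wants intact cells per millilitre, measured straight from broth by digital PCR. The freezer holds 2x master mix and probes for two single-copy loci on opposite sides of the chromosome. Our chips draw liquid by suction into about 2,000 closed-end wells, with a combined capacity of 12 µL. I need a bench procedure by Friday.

A well lights up in both colours when it receives a whole cell, because the envelope carries both loci in together. Broken DNA mostly lights one colour, apart from long fragments and chance pairings. So what I will really measure is whether each cell was whole at the moment it entered a well.

That makes me wary of making up the usual single reaction tube. PCR reagents can lyse delicate bacteria such as gonococci, turning cells into apparent free DNA. Rushing would only give the damage less time. I do not know whether Haemophilus is as vulnerable, but if the cells are already in their wells when the mix arrives, such lysis will keep the loci together.

First I will test that our chip takes successive additions without displacing anything. If it cannot, I need another chip, or a hold-time series to validate fast premixing.

Assuming it can, I will dilute the culture in fresh medium, checked for PCR compatibility, to around 100 colony-forming units per microlitre. Loading 2.5 µL alone will partly fill the wells at roughly 0.1 cells each. Only then will I add 8 µL of cell-free reaction mix, made with 5 µL of the 2x stock. Oil goes on straight afterwards, and the program opens with 10 minutes at 95°C.

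Calling the fractions lacking each signal qA and qB, and the fully dark fraction q0, I get mean occupancy from ln[q0/(qA × qB)]. I multiply by the wells read and the dilution factor, then divide by the millilitres of suspension those wells received.

Three checks remain. A dilution series should track colonies on chocolate agar. Supernatant from 15 minutes at 1,000 × g should contain few doubles and about the same singles as unspun culture. Finally, a premixed aliquot will tell me whether order matters for this organism, which I cannot yet claim.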